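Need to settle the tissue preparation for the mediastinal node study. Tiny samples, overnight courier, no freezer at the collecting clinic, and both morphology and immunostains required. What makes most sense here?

I'd put the samples straight into 10% neutral buffered formalin, ship them at ambient temperature and process them to paraffin centrally. They fix in transit, need no freezer, and give good morphology in the preparation for which most immunostains are validated.

Supply prefilled, leakproof pots holding at least ten times the sample volume, for which 10 to 20 mL is ample. Cores and fragments should go in immediately, without being placed on gauze, because tiny pieces dry and stick. If these are needle aspirates, expel the material and needle rinses into formalin for a cell block. Letting the aspirate clot briefly first helps hold the fragments together. Use a separate pot for each node station.

Record the collection time and aim for 6 to 48 hours of fixation, kept as consistent as you can, with about 24 hours fitting an overnight courier well. Up to 72 hours is acceptable for most stains, but Monday to Thursday collection avoids weekend delays. Pack the pots with absorbent material in a sealed secondary container, insulated against freezing in winter.

At the laboratory, wrap fragments in biopsy paper, or spin them down and set the pellet in agar or HistoGel, then use a short biopsy cycle. A touch of eosin makes them visible at embedding. Ask for minimal trimming and cut the H&E and about ten spare 4 µm sections on charged slides at one sitting, since refacing the block wastes tissue. Stain the spares within a few weeks.

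An alcohol-based fluid such as CytoLyt is better if cytological detail is the priority, but it can weaken some immunostains and needs separate validation. Suspected lymphoma warrants an extra pass in RPMI, shipped cool for flow cytometry within about 24 hours, and suspected infection needs an unfixed sample for culture. Send two or three pilot samples through the actual courier route and your full stain panel before opening recruitment.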